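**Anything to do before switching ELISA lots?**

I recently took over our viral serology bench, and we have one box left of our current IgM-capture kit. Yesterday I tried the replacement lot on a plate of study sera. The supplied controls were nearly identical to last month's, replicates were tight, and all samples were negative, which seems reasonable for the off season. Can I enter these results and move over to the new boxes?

Not yet, and save that old box. What you need most is a serum independently confirmed to contain IgM against your virus, reading positive in the same run as your samples.

Matching kit controls may tell you very little. In some kits, the positive and cutoff vials hold IgM with biotin already attached. The plate catches it and streptavidin-enzyme sticks to it, whether or not the antigen and detection antibody work. Your samples need both. A bad lot can thus give perfect controls, tidy replicates and just the blank plate you expect off season.

I would do the following.

1. Flag yesterday's results as unverified and calculate no prevalence from them.
2. Ask the supplier what is in the controls, or run them with and without antigen and detection antibody. If they still turn colour, they skip those steps. The evidence for this problem comes from a single product, so yours may be fine.
3. Run both lots on 8 to 10 known sera covering negative, weak and strong results. Titrating positives in twofold steps and comparing endpoints can uncover a modest loss. A sensitivity estimate would need a bigger panel.
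4. From now on, always include a confirmed negative and a low but reproducible positive. A high positive can survive a loss that erases weaker cases. If your positive misses, discard the run even when the insert calls it valid.
5. Track that serum's OD and OD/cutoff by run and lot, using the mean ± 3 SD of repeated good runs as limits.
6. Repeat yesterday's samples with those sera. If you cannot obtain any, use a different validated assay or a reference lab.
7. If the new lot fails, swap in old reagents individually until the positive recovers, purely to find the fault. Tell the manufacturer, redo affected samples and revalidate any replacement components.

None of this fixes blood drawn too early or cross-reactivity between related viruses.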